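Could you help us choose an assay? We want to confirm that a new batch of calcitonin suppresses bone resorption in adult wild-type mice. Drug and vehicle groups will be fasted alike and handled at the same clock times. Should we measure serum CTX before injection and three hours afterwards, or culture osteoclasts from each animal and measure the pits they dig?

Most people would ask about meals and daily rhythms, but your matched fasting and timing deal with those. A subtler question is whether a pooled signal also reflects how much material produces it, since one property can then be mistaken for another. In brain MRI, an effect of fibre spread can be misread because regions with more spread also have less myelin.

CTX can mislead in that way. Osteopetrotic mice can show about 2.5 times normal levels with barely working osteoclasts, probably because their enlarged bone surface carries so many. Such lines need direct resorption assays.

That distortion, however, requires different skeletons on the two sides of the comparison. You are comparing each normal mouse with itself three hours later, too soon for its bone surface to change appreciably.

Use serum CTX. Express each second reading as a fraction of the first, and take a greater fall than with vehicle as evidence of suppressed resorption.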